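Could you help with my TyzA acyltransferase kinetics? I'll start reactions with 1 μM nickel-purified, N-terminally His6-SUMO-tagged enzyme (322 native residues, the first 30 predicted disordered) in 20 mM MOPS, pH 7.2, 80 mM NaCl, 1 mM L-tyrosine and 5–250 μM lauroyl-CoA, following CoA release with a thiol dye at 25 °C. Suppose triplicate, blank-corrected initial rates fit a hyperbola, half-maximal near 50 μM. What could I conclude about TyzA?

Your His6-SUMO tag would have to crowd the active site or disturb the fold to distort these rates. With about 30 apparently disordered residues separating it from the core, it should hang on a long tether, so a large effect is unlikely. Cleaving it would matter only for a fine comparison with native enzyme.

Lauroyl-CoA is also a detergent, and micelles could imitate saturation. However, a C12 chain needs roughly millimolar concentrations to form them, well above your 50 μM midpoint. MOPS and modest salt shouldn't close that gap, and 1 mM tyrosine stays soluble.

The dye responds to other thiols too, including enzyme cysteines and any carried-over reductant, but these would give a burst or background that doesn't saturate with lauroyl-CoA. It would also report CoA released by simple hydrolysis, which one reaction without tyrosine will measure. Nickel and imidazole carryover should be slight after dilution.

You could conclude that TyzA turns over lauroyl-CoA with ordinary saturation kinetics and an apparent Km near 50 μM at 1 mM tyrosine, pH 7.2 and 25 °C. Dividing Vmax by 1 μM gives the apparent kcat. Report these for the tagged enzyme, expecting the untagged form to be similar, and vary tyrosine next, since it may not be saturating.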